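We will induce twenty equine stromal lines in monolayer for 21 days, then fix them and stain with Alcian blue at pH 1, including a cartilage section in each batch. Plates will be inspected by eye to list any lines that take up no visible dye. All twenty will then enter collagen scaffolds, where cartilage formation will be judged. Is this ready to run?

Comments. A failed dye batch could produce colourless wells, but the cartilage section would expose that.

Inspection by eye merges all sources of colour, and a merged signal can make its supposed source look more plentiful than it is. With these cells, internal blue can make a poor cartilage former resemble one that deposits abundant matrix, so selection must rest on extracellular stain.

Some of these lines may well stain internally. To mislead, though, that colour must be taken as evidence of matrix. This protocol asks only which lines take up no visible dye anywhere, and the scaffolds decide their merit. It can run as written.

1. Induce, fix and stain the monolayers.
2. Confirm that the cartilage section is blue.
3. List the colourless lines, and take all twenty into scaffolds.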